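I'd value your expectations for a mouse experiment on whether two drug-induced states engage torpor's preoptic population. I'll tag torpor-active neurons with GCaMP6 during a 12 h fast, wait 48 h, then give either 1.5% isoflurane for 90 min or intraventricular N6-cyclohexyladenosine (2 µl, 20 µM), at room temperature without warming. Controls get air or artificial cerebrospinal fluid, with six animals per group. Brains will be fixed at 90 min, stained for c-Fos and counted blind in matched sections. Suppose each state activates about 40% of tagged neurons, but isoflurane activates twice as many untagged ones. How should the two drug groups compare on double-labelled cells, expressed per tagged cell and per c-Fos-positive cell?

GCaMP6 marks the cells active during the earlier fast, while c-Fos reports roughly the last hour or two. After 48 h the original c-Fos will have gone, so double labelling means reactivation. Your two measures share that numerator and differ only in the denominator.

I do wonder about cooling, since unwarmed mice will lose heat on either drug, and that could induce some preoptic c-Fos. But both groups cool, and you are comparing whole states, of which hypothermia is a part, as it is in torpor. It would matter for a claim that the drugs act directly on these neurons, but it doesn't alter this comparison.

So, assuming similar tagging, take 100 tagged cells, with 40 reactivated in each group. If cyclohexyladenosine also activates 60 untagged cells, isoflurane activates 120, and the overlap per c-Fos-positive cell is 40% versus 25%.

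Per tagged cell, then, expect both near 40%. Per c-Fos-positive cell, isoflurane will be lower, at somewhere between half and all of the cyclohexyladenosine value. It recruits the torpor population equally, but less selectively.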